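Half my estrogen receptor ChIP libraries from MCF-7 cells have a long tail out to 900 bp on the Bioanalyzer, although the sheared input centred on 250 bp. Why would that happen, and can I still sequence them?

The likeliest cause is PCR overamplification, and you can almost certainly sequence them. In order, I'd consider:

1. Bubble products form when primers run low and unrelated strands anneal by their adapters. They migrate slowly but denature into normal molecules for sequencing. Suspect this if the tailed libraries had the highest yields, and use two or three fewer cycles next time.
2. Long fragments may be real, because ChIP can enrich poorly sheared chromatin that barely shows in the input. They cluster inefficiently and broaden peaks slightly. Next time, sonicate a little longer and spin out debris before the IP. On-bead tagmentation, if you used it, can also favour long fragments, probably because they offer Tn5 more targets. Ligate adapters instead if you need precise site positions.
3. Bead carryover or an overloaded chip can distort the trace. Put the tube back on the magnet and rerun diluted supernatant.

To distinguish the first two, give a diluted aliquot one PCR cycle with fresh primers and polymerase, clean it up and rerun it. Bubbles collapse into the main peak, around 370 bp with adapters, whereas long inserts remain.

If a real tail dominates, remove it with 0.55× SPRI beads, keep the supernatant and add beads to 0.9× in total. Otherwise, leave it, since selection costs complexity.

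Pool by qPCR, because Qubit and Bioanalyzer misjudge bubbled libraries. If the tails track with estrogen treatment, compare duplicate rates and insert sizes before interpreting differential binding.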